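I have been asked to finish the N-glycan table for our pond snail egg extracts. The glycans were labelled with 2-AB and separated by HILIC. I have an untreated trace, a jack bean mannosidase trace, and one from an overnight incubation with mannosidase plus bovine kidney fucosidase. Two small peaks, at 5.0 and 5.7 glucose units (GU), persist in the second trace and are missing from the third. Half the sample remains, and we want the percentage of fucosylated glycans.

I cannot count those two yet. Fucosidase purified from kidney can contain up to about 0.2% β-N-acetylglucosaminidase. A terminal GlcNAc shields its arm from mannosidase, but overnight that trace activity could uncap a minor glycan and let mannosidase consume it. I would see the same disappearance without any fucose. The separate glucosaminidase digest and the masses will matter most.

First, I will read the enzyme certificates and add the substrates of any side activities to my candidates.

Next, I will set up four aliquots: untreated, glucosaminidase only, mannosidase only and fucosidase only. A peak that responds to glucosaminidase while wholly or partly resisting mannosidase has terminal GlcNAc, though it might have fucose too.

Then I will follow the products. Uncapping should take 5.0 GU to about 4.3, and 5.7 to about 5.2. Core fucose loss also subtracts about 0.5 GU, and both routes end near 2.6 GU in the combined digest, so positions alone cannot decide it.

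I therefore need mass spectra. Fucose contributes 146.06 Da and GlcNAc 203.08 Da. Linkage questions can wait until a composition actually includes fucose.

Finally, contamination is a likely explanation for such losses rather than a proven one, and lots vary. I will incubate our fucosidase with a fucose-free, GlcNAc-terminated standard, matching substrate amount, dose and time. If GlcNAc comes off, I will switch to recombinant enzyme or a shorter incubation that still cleaves a fucosylated standard.

Meanwhile, both peaks stay out of the fucosylated total, marked "mannosidase-resistant, possibly GlcNAc-terminated; fucose not established; loss may reflect contaminating glucosaminidase." Their areas will come from the untreated trace, since mannosidase alone can remove much of such a peak.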